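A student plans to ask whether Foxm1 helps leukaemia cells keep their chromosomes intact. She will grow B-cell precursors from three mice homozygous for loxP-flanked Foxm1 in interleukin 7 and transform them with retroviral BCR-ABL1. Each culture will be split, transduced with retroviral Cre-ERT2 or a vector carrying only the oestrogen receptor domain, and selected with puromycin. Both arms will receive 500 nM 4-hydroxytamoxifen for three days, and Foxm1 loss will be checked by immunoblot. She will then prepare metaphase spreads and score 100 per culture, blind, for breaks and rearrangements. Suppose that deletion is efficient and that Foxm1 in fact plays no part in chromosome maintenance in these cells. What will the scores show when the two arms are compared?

The Cre-ERT2 cultures will probably show more breaks and rearrangements than the controls, even though Foxm1 has no role in chromosome maintenance.

The reason is that the arms differ in two ways: only one loses Foxm1, and only that same arm contains an active recombinase. Mammalian genomes carry cryptic sites resembling loxP, at which Cre can nick, cut and recombine DNA. The oestrogen receptor vector controls for transduction, selection and tamoxifen exposure, but it cannot cause this damage.

A brief pulse of weakly expressed Cre might leave too little damage to notice. Here, however, Cre is expressed from a retrovirus and held in the nucleus for three days by an ample dose of 4-hydroxytamoxifen. The cells divide rapidly, so nicks can become breaks during replication, and they are harvested straight afterwards, before damaged cells have been outgrown. The size of the excess will depend on Cre expression, but it pushes in exactly the direction that her hypothesis predicts. Blind scoring and three mice will not remove it, because the lesions are real and will recur in each culture. The immunoblot confirms only that deletion worked.

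She should put BCR-ABL1-transformed cells from mice without loxP sites through the same Cre-ERT2 and tamoxifen treatment, with matched Cre expression. Under the stated assumption, these would show about as much damage as the deleted cells. Only an excess over that control would implicate Foxm1.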